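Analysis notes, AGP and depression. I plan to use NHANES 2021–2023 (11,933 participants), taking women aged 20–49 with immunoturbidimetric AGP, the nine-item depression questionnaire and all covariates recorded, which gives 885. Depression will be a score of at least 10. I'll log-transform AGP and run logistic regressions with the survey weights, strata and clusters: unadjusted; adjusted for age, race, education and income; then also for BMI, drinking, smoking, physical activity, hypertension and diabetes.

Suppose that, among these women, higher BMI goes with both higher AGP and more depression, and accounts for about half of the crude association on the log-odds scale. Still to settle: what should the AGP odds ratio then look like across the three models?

Before attributing a change to BMI, consider whether the assay could create that link. Lipaemic serum scatters light and is commoner at higher BMI, but dilution and blanking should leave an error that is small beside the biological spread of AGP. The protein is also abundant and stable in frozen storage, so handling is unlikely to matter.

Keeping only complete cases could distort the association if inclusion depended jointly on AGP and depression. However, much of the drop from 11,933 to 885 reflects age, sex and assay eligibility. Missing covariates would need to be both common and strongly selective to reverse the pattern, and all three models use the same women. Comparing included and excluded eligible women is a sufficient first check.

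Expect a crude odds ratio above one, probably a modest change after demographic adjustment, and a clear fall towards one when BMI enters. Halving the log odds ratio gives the square root, so an illustrative 2.0 would become about 1.4. The other covariates may shift it further, and the final interval may include one. That attenuation is what your premise predicts, although it cannot show whether BMI is a confounder or part of a causal pathway.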